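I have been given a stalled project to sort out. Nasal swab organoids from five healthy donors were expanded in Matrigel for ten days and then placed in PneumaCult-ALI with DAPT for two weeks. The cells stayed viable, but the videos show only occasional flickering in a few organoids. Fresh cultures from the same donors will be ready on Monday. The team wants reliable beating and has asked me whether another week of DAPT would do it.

Videos like these can arise when nasal organoids enter differentiation as solid balls. Most never develop much of a lumen in expansion medium, unlike the lung organoids for which a direct switch works. Cilia normally form on the interior surface in Matrigel, so there is probably no space for them. Extra DAPT would not be my first remedy. I will check the old videos for cavities and plan the new run around opening them.

On Monday, after about ten days of expansion, I will measure lumen widths and the proportion of organoids that have one. That is day 0. Then comes the change that matters most: four days in Advanced DMEM/F-12 with nothing added except 1% HEPES, 1% GlutaMAX and 1% penicillin/streptomycin stocks. It must contain no growth factors, DAPT or other inhibitors. Wednesday's feed is the same.

On Friday I will measure again, looking for an increase in both width and proportion. I will then introduce PneumaCult-ALI made complete with its supplements, heparin and hydrocortisone, plus 10 µM DAPT, and replenish it every 48 hours.

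Between days 10 and 14, I will search the rim of each lumen at roughly 400×, where I hope to see dense beating. Formal scoring will be on day 15, early in the two weeks or so that mature cultures stay stable. Every organoid counts toward the denominator, whether hollow or solid. Afterward I will fix samples and stain for acetylated tubulin.

I should tell the team that this is no certainty. It rests on one group's qualitative experience, other groups report mixed outcomes, and its effect on beat frequency is unknown. Each donor will therefore also have wells on the old schedule. If one donor's organoids refuse to open, I will try several pretreatment durations against that control and treat them as exploratory.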